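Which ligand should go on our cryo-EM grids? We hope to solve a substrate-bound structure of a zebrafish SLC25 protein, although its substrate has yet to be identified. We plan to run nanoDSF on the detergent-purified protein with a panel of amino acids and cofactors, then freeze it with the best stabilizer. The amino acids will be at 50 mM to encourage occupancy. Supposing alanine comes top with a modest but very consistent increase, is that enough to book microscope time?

No, because that result would leave open whether alanine is a substrate. Both alanine and glycine stabilize mitochondrial carriers that transport unrelated compounds, possibly through an effect on the water around the protein. This happens at 10 to 50 mM, so your screen sits within the relevant range. You could collect an excellent dataset and find the substrate site empty.

The deciding question is whether alanine does more for your protein than for its relatives. Get several SLC25 proteins with known, unrelated substrates. The dicarboxylate, ADP/ATP and phosphate carriers are reasonable choices. Prepare them in the buffer, detergent and lipid you use for the zebrafish protein, so that the conditions are comparable.

For every protein, set up triplicates with no ligand, and triplicates of each hit and of glycine at 10 mM and at 50 mM. Then calculate:

Shift = melting temperature with ligand − melting temperature of that protein without ligand.

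Compare your target's shift with the others separately at the two concentrations. Do this even when your error bars are tiny, since a shared effect can be highly reproducible. A matching glycine response on your target would not settle the matter either.

If all the carriers gain roughly the same amount, general stabilization probably accounts for the whole rise. Your protein could bind alanine weakly as well, but these curves would give no grounds for calling it a substrate. Also look beyond the top hit. A genuine substrate can give under two degrees, so a lower-ranked compound that affects only your protein may be the better prospect. Use the measured comparison, since neither a set threshold nor a standard deduction is reliable for a new carrier.

Put any compound with a unique or clearly greater shift, alanine included, through a transport assay, and book the microscope for one that is transported. If no hit stands out, report no convincing candidate and enlarge the panel before making grids.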